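You can lose sight of a real effect by comparing it with something that has a weaker version of that effect. Yeast given plenty of L-serine can survive longer after growth stops. Its mirror image, D-serine, looks like a perfect blank, yet at high doses also extends survival, for reasons unknown. Without untreated cultures, you'd underestimate the benefit and have no hint of it.

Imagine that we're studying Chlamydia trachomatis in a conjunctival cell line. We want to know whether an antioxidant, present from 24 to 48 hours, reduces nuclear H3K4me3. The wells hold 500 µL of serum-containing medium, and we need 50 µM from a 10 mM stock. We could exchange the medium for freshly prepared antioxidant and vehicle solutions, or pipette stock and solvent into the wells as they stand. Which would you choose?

Look at what the blank receives under the first option: a day's waste removed and its nutrients restored. Any blank that changes so much may move the outcome on its own. If it lowers methylation, it becomes our D-serine. We'd still be comparing like with like, but might report a mild infection phenotype and a marginal antioxidant when both deserved better.

There is a specific reason for suspicion. In infected HeLa cells, changing medium at 24 hours partly suppresses histone hypermethylation at 48. The mechanism is unsettled, and our line may respond differently. So prefer the second option: draw off about 100 µL, mix in 2.5 µL of stock or solvent, and put it back. Alongside, run untouched and exchange-only wells, infected and mock-infected, to learn whether refeeding costs signal here and whether our dosing preserves it.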